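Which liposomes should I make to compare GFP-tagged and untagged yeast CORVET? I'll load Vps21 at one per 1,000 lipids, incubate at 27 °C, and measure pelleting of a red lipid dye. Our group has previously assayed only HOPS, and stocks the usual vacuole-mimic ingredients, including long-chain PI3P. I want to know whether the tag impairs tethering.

**Best answer:** Be careful about inheriting conditions from a robust performer. A less responsive system may fall below detection in them and be scored as dead. Partly disabled CRISPR defences can fail a phage test yet still reject plasmids, probably because repeated infection hides their remaining activity.

Your robust performer is HOPS. At its customary 1–2 mol% PI3P, both CORVET versions could look inactive, concealing any effect of the tag.

You can keep your assay, but use about 10 mol% PI3P, which CORVET needs for efficient tethering. Cut PC to 37.6 mol% to accommodate it. Retain the complete dilinoleoyl vacuole mimic, including soy PI, PS, PA, ergosterol and diacylglycerol, as PC/PE alone fails even with the extra PI3P. Compare both complexes at 100 nM against buffer-only and Rab-free controls.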